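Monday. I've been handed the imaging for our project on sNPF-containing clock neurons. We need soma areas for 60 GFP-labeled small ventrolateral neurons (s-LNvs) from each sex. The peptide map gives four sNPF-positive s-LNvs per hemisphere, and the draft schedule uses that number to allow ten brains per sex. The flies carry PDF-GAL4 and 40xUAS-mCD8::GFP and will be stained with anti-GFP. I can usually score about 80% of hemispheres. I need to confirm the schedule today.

First I need to check that four cells per hemisphere is the right number for this driver, since the whole schedule depends on it. A peptide map misleads when the driver reproduces only part of the gene's expression. That is a real concern with sNPF-GAL4, which can give about zero labeled s-LNvs in females and under 0.5 per hemisphere in males, even with this reporter and antibody staining.

Our flies carry PDF-GAL4, though. It reliably labels the four PDF-positive s-LNvs in both sexes, and those are the cells we want. Their GFP does not depend on sNPF regulatory sequences at all. Four is the right planning figure, and I can go ahead as drafted.

1. I'll confirm the arithmetic. The number of brains is k/(2rf), with k = 60 cells, r = 4 labeled cells per hemisphere and f = 0.8 of hemispheres countable. That gives 60/6.4, or about 9.4, which rounds up to ten per sex.

2. I'll keep the flies on the same light cycle and fix them all at the same time of day, so that timing doesn't muddy the size measurements.

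3. I'll stain for GFP with our ordinary PDF counterstain. Green ventrolateral neurons will show that the cross and staining worked. I shouldn't expect mushroom body labeling from this driver.

4. I'll separate the small cells from the large ventrolateral neurons, which PDF-GAL4 also labels, using position, size and projections. Then I'll outline each soma by the same rule.

5. I'll record animals, scorable hemispheres, identified cells and GFP-positive cells for each sex. Every area will stay linked to its fly, because cells from one brain aren't independent.

Ten brains should give about 64 cells per sex. I see no reason for an extra labeling pilot or a different driver, so I'm confirming the schedule and booking the microscope.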